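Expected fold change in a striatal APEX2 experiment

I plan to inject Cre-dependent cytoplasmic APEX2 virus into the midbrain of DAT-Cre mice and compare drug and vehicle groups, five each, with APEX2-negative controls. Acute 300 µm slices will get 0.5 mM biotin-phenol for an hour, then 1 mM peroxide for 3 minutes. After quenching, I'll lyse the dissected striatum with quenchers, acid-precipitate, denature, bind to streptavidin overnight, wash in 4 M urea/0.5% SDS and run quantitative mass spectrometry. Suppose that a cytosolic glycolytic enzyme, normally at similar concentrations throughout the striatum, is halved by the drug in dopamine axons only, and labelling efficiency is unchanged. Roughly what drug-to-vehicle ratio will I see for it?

The obvious expectation is a ratio of about 0.5. APEX2 is confined to dopamine neurons, so the biotinylated enzyme recovered from striatum comes from their axons, and halving its amount at unchanged labelling efficiency halves the signal.

What could undo this is that those axons make up only a small share of the tissue, roughly a few percent at most. Nearly all of the enzyme in the lysate comes from unaffected cells, and if much of that reached the mass spectrometer, the ratio would be pulled towards 1.

That would require either labelling of neighbouring cells or substantial carry-over. The radicals are short-lived and cross membranes poorly, so they do not reach another cell's cytosol. Quenchers during lysis, followed by acid precipitation, prevent labelling after the contents mix. Denaturation breaks up complexes between labelled and unlabelled subunits, and urea/SDS washes strip a soluble glycolytic enzyme from the beads very effectively. The endogenously biotinylated proteins that survive those washes are mainly carboxylases, whose peptides are measured separately. Any remaining background will show in your APEX2-negative samples, and even if it made up 10% of the vehicle signal, the ratio would move only to 0.55.

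The straightforward expectation holds. You should see a drug-to-vehicle ratio of roughly 0.5, or a log2 fold change near −1, even though the same enzyme in whole striatal lysate would look essentially unchanged.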